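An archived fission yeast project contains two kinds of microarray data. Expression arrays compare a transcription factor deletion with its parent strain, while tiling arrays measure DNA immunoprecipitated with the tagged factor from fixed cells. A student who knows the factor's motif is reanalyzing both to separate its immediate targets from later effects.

The customary rule calls unenriched genes indirect, which confuses failed recovery with absent protein. Array signal above background scales roughly as occupancy × crosslinking efficiency × antibody recovery. Either efficiency can approach zero at a fully bound site.

It follows that a better ChIP dataset may reveal many sites, yet repeat other failures. It also follows that responsive genes with proximal motifs must remain provisional targets until an assay removes both terms. UV footprinting does so: where the motif has neighboring pyrimidines, subtract normalized naked-DNA damage from cellular damage and require the difference to disappear in the deletion. This demonstrates occupancy, though faint footprints may be missed.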